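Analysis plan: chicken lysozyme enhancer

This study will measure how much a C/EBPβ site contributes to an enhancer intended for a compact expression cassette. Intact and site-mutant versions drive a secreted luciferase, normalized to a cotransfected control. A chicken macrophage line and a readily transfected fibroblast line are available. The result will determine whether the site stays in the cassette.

Host qualification will precede any effect estimate. Defaulting to the convenient line could lead us to discard a useful site. In HPV control regions, for example, an activating C/EBPβ site can be worth about fourfold in HeLa and next to nothing in C33A, conceivably through BRM and BRG1 deficiency. Because that pattern is thinly supported and not seen uniformly across laboratories, we will test host dependence directly and assume no effect size.

Both lines will be assessed for C/EBPβ isoforms and SWI/SNF ATPase expression. Each will then receive our constructs and a reference pair with a known activating-site mutation. A line qualifies only if the reference mutation reduces activity. Responses to overexpressed factor will not count, as they may arise through other routes.

The outcome will be log2(mutant/intact), analysed separately by line. With pilot standard deviation s and target log2 effect d, we will run approximately 8(s/d)² + 2 independent experiments, giving 80% power at a two-sided 5% level.

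The site will be called dispensable only for a qualified host, and only if the ratio's 90% confidence interval falls within 0.8 to 1.25.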